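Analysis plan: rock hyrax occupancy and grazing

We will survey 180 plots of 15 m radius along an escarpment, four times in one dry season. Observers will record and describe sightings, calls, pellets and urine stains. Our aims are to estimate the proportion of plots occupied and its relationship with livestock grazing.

Records arise from current residents, but also from lingering sign judged fresh and from outside calls placed inside. Pooling them as true detections tends to inflate occupancy and could weaken the grazing effect. Separating signs without allowing errors would change little.

We will therefore grade every observation. Confident sightings within the plot and pellets still coated in mucus will be unambiguous. Other apparently fresh pellets, stains and calls will be ambiguous. Old sign and calls not clearly inside will score zero.

Occupancy will follow z ~ Bernoulli(ψ), with logit(ψ) depending on grazing. Each visit's binary record of sign s will follow Bernoulli(z·p_s + (1−z)·f_s), giving every sign its own true and false detection probabilities. Unambiguous records will have f = 0, supplying the confirmed plots that distinguish these rates.

We will fit by MCMC and run posterior predictive checks by sign. We assume that signs are independent given occupancy and that confirmations are never wrong. Because our pellet rule rests on judgment, we will refit with only sightings confirming, and also with pooled signs and with all f at zero.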